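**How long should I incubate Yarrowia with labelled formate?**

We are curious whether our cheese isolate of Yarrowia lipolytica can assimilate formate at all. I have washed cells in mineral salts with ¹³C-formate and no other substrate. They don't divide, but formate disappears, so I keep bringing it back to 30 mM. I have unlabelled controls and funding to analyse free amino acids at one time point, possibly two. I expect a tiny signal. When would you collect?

**Best answer**

Most people would keep feeding for days, but that can shrink the signal. Formate alone probably leaves resting cells starving, so assimilation stalls and unlabelled biomass carbon dilutes the free pools.

Collect at about 24 hours, while formate is still disappearing. At each feed, calculate (level after last feed − level now)/(hours × cell density), and collect sooner if that rate falls sharply.

This timing has only modest support, from a different yeast, so use any second sample around day three to check for loss in yours.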